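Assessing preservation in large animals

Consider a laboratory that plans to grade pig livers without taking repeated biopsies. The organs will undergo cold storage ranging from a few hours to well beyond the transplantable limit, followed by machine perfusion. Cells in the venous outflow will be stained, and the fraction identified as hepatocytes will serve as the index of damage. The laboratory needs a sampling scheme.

The important feature of this design is that it includes both moderate and severe injury. In cold-stored rat livers perfused at 21 °C, the earliest outflow inverts those grades: its hepatocyte fraction is about eightfold lower after 72 hours than after 24. Diverting the first 100 ml and sampling 400 ml that has recirculated for 3 hours gives the correct group order. For pigs, inversion is a risk to check, and the rat remedy cannot be assumed to transfer.

Begin with a few livers at independently established moderate and severe injury levels. Using volumes and flows suited to the organ, collect the opening flush and the recirculated perfusate separately. In each, measure hepatocytes as a fraction of nucleated cells, their absolute number, and aspartate aminotransferase (AST).

An inverted early fraction with correctly ordered numbers indicates dilution by other cells. If fraction and number are both inverted while early AST is higher in the severe group, the early count is missing real damage. In either event, adopt the recirculated sample if it restores the order, and compare groups using both fractions and absolute numbers.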